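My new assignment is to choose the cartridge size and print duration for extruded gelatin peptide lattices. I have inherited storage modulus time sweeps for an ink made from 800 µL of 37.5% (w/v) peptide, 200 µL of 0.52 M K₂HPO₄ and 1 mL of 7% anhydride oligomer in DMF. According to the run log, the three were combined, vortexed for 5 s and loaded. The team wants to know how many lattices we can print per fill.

The detail that stops me is that concentrated phosphate met the peptide with the oligomer already there. That contact can produce a white precipitate, and a 5 s vortex gives it little chance to dissolve before cross-linking starts. These sweeps may therefore describe an uneven, weakened ink. If I read a low modulus as spare working time, I could schedule a print that well-mixed ink cannot finish.

I need fresh curves first, made as follows.

1. I will add the 200 µL of phosphate to the 800 µL of peptide alone. That gives 30% peptide and 104 mM phosphate, a level suited to extrusion because it allows longer working than 174 mM.
2. I will mix thoroughly for at least 30 s, and for as much longer as complete clarity takes. Everything downstream depends on this.
3. I will add the 1 mL of oligomer and call that moment time zero.
4. After vortexing for 5 s, I will promptly load the rheometer and run a sweep at printing temperature.

Moving phosphate to the end would leave dissolution competing with the reaction. Lowering it further just to avoid cloudiness would cost me reactive amines. Our old organic-base timings are no shortcut either, since phosphate gels roughly three times more slowly even at the higher dose.

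A modulus value alone is not a printing deadline, so I will extrude an identically prepared batch and note when strands first hold their shape and when flow becomes unreliable. That interval divided by the time per lattice, rounded down with a margin, gives lattices per fill. Multiplying by the volume per lattice and adding dead volume sizes the cartridge.

Evidence for the mixing effect is slim, so I will also check washed samples against organic-base controls for swollen modulus, water content and salt-corrected dry mass. For any weak batch, premix clarity is the first thing to revisit.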